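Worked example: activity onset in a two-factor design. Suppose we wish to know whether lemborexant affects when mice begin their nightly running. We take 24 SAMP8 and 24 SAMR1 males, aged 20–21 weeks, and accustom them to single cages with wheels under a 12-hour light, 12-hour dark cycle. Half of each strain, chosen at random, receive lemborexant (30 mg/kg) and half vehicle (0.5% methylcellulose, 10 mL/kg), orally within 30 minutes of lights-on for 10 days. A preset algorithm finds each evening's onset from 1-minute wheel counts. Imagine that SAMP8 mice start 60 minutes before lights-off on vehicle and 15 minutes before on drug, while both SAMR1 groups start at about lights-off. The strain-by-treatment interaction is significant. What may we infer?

Lemborexant blocks the orexin receptors that sustain wakefulness, so a dose at lights-on promotes sleep during the mouse's normal rest period. The wheel records when sustained running begins, some 11 to 12 hours later. Randomisation, matched oral dosing and a preset algorithm allow us to attribute a difference within either strain to the drug, and the interaction tests whether that difference depends on strain.

Might the mice simply be too sedated to run? Heavy sedation lasting into the evening should also hold back treated SAMR1 mice, yet they start on time, and treated SAMP8 mice still start before dark. A milder lingering effect on sleep would just be one way for the drug to change onset. It would matter for a claim about resetting the circadian clock, but our question is when running begins.

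We may infer that lemborexant's effect differs between the strains under this schedule. It delays the premature onset of SAMP8 males by about 45 minutes, removing roughly three quarters of their head start, with no evident shift in SAMR1 males.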